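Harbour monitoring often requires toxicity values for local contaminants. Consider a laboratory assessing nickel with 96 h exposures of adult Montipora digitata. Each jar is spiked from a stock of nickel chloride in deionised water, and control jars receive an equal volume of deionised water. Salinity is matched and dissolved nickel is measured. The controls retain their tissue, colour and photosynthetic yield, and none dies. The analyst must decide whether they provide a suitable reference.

The stock is aqueous, so no organic solvent reaches the corals. Healthy-looking controls can mislead when poorly soluble substances are added in dimethylformamide, since that carrier can induce mesenterial filament ejection below 100 µL/L without altering the standard endpoints. A small addition of water at matched salinity presents no such problem.

The analyst should therefore accept these controls and keep the dosing procedure. Bleaching and mortality are each modelled against measured nickel in the usual way, and the lower of the resulting EC50 and LC50 is carried into the assessment.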